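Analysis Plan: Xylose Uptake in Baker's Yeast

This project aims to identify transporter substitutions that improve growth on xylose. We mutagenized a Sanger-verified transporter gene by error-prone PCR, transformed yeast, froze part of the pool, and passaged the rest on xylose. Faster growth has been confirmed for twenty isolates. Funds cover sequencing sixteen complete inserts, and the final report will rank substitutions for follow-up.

Each isolate's mutations reflect library construction as well as growth on xylose. Construction bottlenecks can make an undetected template variant predominant, leaving a neutral change in every winner even when their other mutations differ. We will therefore sequence twelve winners and four random colonies from the frozen pool, grown on glucose with only plasmid selection. These four, rather than the template, will provide rough starting frequencies. Changes present in both sets will be labeled probable background, and the others will receive priority for individual testing. Any enrichment claim will require additional unselected sequences.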